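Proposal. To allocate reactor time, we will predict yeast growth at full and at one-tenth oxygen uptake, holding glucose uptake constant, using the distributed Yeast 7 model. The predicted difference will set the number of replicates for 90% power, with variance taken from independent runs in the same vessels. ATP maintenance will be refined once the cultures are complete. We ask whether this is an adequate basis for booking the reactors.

Review. Power calculations commonly understate variance, but independent runs in your own vessels are the right source.

The effect size is less secure, being a difference between two optima, one of them heavily constrained. Where a network contains a false bypass, maximization uses it to soften the constraint, and so understates what the restriction costs.

With little oxygen per glucose, Yeast 7 props up growth through a loop involving an unsupported mitochondrial aspartate transporter. Your restricted arm will be predicted to grow too fast, making the difference too small and the booking needlessly large. Refining maintenance afterwards will recover neither the time nor a correct network.

Before counting replicates, keep both uptake constraints and additionally give r_1117 bounds of (0, 0) in both arms. Check the revised predictions against published cultures with similar uptakes. If only the restricted arm stays high, trace loops by parsimonious FBA and close unsupported reactions ahead of any maintenance tuning. Then calculate power from the corrected difference.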